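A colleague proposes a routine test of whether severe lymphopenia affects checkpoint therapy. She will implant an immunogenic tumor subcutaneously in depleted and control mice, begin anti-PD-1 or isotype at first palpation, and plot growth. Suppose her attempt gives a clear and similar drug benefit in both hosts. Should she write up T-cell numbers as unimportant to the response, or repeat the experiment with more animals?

Neither choice settles her question. The result would support early efficacy in both hosts, and more animals would mainly sharpen that estimate. In C57BL/6 mice with subcutaneous MC38, early treatment can conceal a deficit that emerges when advanced tumors receive chemoradiotherapy before blockade. With another model, she should treat this as a risk to check.

The extra animals are better spent varying the starting size. She should compare drug with isotype in intact mice at a constant site, covering first palpation through 100–200 mm³. Whether the larger tumors respond differs from one laboratory to another, so she should not presume that chemoradiotherapy is necessary.

Her next host comparison belongs at the largest responsive size, judged by the host × treatment × time interaction. Consistent separation justifies antibody alone, whereas equal responses call for a stiffer challenge. If controls stop responding once tumors are advanced, she should give chemoradiotherapy first and verify that they then benefit from anti-PD-1. She should report all the settings and tie each conclusion to the one that produced it.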